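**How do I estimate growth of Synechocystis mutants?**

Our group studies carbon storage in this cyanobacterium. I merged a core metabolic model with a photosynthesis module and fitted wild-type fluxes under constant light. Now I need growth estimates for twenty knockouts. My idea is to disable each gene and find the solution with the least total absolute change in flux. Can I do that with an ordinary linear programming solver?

**Best answer**

Yes, but change your objective. Your module might describe water splitting per electron or per oxygen molecule. The chemistry is identical, yet the flux differs fourfold, and so does your penalty for altering it. Choices like this can even determine whether a mutant is predicted to live. Squaring the differences won't help.

Penalize changes in how fast each metabolite is made, since that is the same under either convention. Write every reversible reaction as two nonnegative ones, in your wild-type vector w too. Take the stoichiometric matrix S for intracellular metabolites, retaining ATP and NADPH, and make a copy P with its negative entries set to zero. Then solve this linear program:

Minimize Σ(p + n), subject to Pv − p + n = Pw, Sv = 0, p ≥ 0, n ≥ 0, your bounds, and zero flux through knocked-out reactions.

Your estimate is the biomass entry of v. Fix the objective at its optimum and push biomass down and up to see whether that estimate is unique. Inspect split pairs as well, because running both directions can inflate production.

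This is called MiMBl. Its independence from scaling is proven, but its accuracy has only narrow support from yeast, so compare it with mutants you can grow.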